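Dear student,

Poppy seedlings in medium containing 1% sucrose can keep growing despite a peptide that triggers their defences and would otherwise slow them. Possibly the sugar pays the cost of defence. Arabidopsis, whose recipe this is, responds anyway, so the control looks fine.

Temperature can similarly silence a sensor built from target-binding DNA. The strand still binds but gives no signal, probably because it is already folded much as it would be when bound. In each case, one test condition makes something responsive seem inert. Now to your plan.

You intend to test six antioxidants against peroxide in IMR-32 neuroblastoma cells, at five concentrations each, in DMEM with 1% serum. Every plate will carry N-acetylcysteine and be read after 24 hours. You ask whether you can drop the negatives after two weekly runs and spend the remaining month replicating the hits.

Your medium could act as the sugar or temperature does, with N-acetylcysteine as your reassuring Arabidopsis, and that schedule would then discard useful compounds. In SH-SY5Y cells, for unknown reasons, your recipe can hide protection that appears in Neurobasal without pretreatment, whereas N-acetylcysteine protects in both.

I can only suspect this in IMR-32, so schedule a check before the cut. Move sister cultures into Neurobasal-A with 0.4% antioxidant-free B27 one day before treatment. Confirm their health, adjust peroxide to give equal injury, and test all six in both media before choosing which to replicate.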